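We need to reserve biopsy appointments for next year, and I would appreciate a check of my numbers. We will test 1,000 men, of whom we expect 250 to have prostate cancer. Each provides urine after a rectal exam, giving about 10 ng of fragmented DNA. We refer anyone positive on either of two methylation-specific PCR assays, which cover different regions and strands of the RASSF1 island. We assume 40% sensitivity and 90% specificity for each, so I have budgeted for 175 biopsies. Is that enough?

Recalculate the referral rate with the two assays treated as nearly independent, both in men with cancer and in men without it. Your 175 assumes that they flag the same people. In scarce urine DNA, even after an exam, separate regions and strands provide different templates and often flag different men.

For rates a and b, calculate U = a + b − ab. Then allow for shared shedding with M + 0.7(U − M), where M is the larger rate.

Among men with cancer, U is 0.64 and the forecast is 0.568, giving 142 referrals. Among the other 750, U is 0.19 and the forecast is 0.163, giving 122. Provisionally reserve about 265 biopsies, with room for roughly 300 if the assays prove independent. About half of the extra appointments would go to men without cancer.

The 0.7 has only slight support and varies between pairs. Before committing funds, run both assays on pilot urine from each group, count the men positive by either, and bootstrap patients for a range of referrals. If specificity near 84% is unacceptable, revise the threshold and recalculate the bookings.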